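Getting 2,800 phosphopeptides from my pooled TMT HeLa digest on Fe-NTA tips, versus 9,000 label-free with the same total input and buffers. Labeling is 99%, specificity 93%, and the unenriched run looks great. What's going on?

My best bet is that you're losing phosphopeptides at loading. Once TMT-labeled, they can pass through Fe-NTA in buffers that suit unlabeled peptides, even 6% acetic acid, and 93% specificity tells you nothing about recovery. TMT phosphopeptides also tend to carry higher charges and fragment less informatively, and TMT methods scan more slowly, so some drop is normal.

First compare summed MS1 intensity, MS2 count and identification rate between the two enriched runs. Similar intensity with fewer scans points to speed, while plenty of unassigned spectra points to fragmentation or the search. Much lower intensity points to the enrichment.

If intensity is low, dry the pool, acidify, and desalt on C18 with generous washes to remove quenched TMT, hydroxylamine and labeling buffer. Equilibrate and load in 0.5% acetic acid without acetonitrile, at about pH 3, then wash with 1% TFA in 80% acetonitrile followed by 0.5% acetic acid. The best loading strength may vary with resin and tag, so compare it with your usual buffer on a split labeled pool. Drying, desalting and re-enriching the saved flow-through in the mild buffer is a quick test, as a large second harvest means the first capture was incomplete. Also acidify any basic eluate immediately, and keep any final C18 loading free of organic solvent.

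If intensity is similar and you're using SPS-MS3, try HCD MS2 with a normalized collision energy around 35, 45,000 to 50,000 resolution, about 100 ms maximum injection time and charges 2 to 5. You'll accept more ratio compression for the extra depth. If you need MS3, use multistage activation. Extend the gradient to about 35% acetonitrile, since labeled peptides elute later, and check that the phospho search has TMT fixed on lysines and N-termini. Also make sure the 9,000 didn't include match between runs or come from DIA.

If neither change helps, enrich each sample first and label the phosphopeptides afterward. That preserves the enrichment you know works, at the cost of more variation between channels. For depth, splitting the enriched pool into 6 to 12 high-pH fractions is the most dependable gain, provided you have roughly 1 mg of starting peptide. Work out the conditions on spare TMT-labeled HeLa digest before using real samples.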